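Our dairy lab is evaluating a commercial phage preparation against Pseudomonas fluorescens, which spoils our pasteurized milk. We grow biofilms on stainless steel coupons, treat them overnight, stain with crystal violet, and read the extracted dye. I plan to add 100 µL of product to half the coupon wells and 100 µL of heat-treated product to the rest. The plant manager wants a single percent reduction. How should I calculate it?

Add a third set of coupons given 100 µL of plain growth medium, and calculate the reduction against those. Heating destroys infectivity without necessarily making a preparation inert. If the heated product encourages biofilm, using it as the reference will overstate cleaning and could conceal buildup caused by the active product.

Grow, rinse, and stain all three sets together, with sterile coupons as dye blanks. For each independent culture, subtract the blank and average each set. The manager's figure is 100 × (1 − active/medium), summarized across cultures with its spread. Underneath, report 100 × (1 − heated/medium) as the heated product's own effect. A negative figure means that biomass increased.

The evidence for this stimulation is narrow and differs among labs, so it may not apply to Pseudomonas on steel. Your heated/medium ratio will tell you, since a value near one means either reference gives much the same answer. Describe the outcome as the effect of the whole product, because these coupons cannot distinguish the phage from its other ingredients.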